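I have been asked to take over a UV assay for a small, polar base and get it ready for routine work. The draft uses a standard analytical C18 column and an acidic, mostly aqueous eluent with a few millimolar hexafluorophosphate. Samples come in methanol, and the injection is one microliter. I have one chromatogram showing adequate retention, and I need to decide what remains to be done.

What is holding this base on the column? Acid alone would barely retain it, so I am relying on the chaotropic counterion, and there is very little of it. I would normally dismiss the methanol, since the injection is less than 0.1% of the void volume. In this combination, though, peaks can distort and change between injections. One decent chromatogram cannot rule that out.

My first change will be to bring the salt to 20 mM. I will also ask whether samples can be supplied in mobile phase. If both requests are refused, I will try half a microliter. Should the extra salt lengthen the run too much, I can add acetonitrile or warm the column.

Then I need about six superimposed runs with the actual diluent, volume and top concentration, judged on shape as well as area. If they disagree, I will compare methanol with eluent at equal load, then vary volume at fixed mass to tell solvent trouble from overload.

These working numbers come from nicotine on one column brand, and the explanation is uncertain, so my own overlays must decide.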